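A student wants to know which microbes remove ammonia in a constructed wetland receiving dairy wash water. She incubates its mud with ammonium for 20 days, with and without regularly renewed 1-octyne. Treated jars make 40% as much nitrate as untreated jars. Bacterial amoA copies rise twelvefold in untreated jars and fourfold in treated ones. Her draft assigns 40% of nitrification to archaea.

Bacterial amoA quadrupled in the jars containing octyne.

**What does that increase imply?** Assuming these bacteria grow only by oxidizing ammonia, they stayed active despite the renewed inhibitor.

**What does 40% then represent?** It combines archaeal and surviving bacterial activity, so the true archaeal share could be near zero.

**What should she do before assigning shares?** She should fit a growth model to nitrate and both groups' amoA counts across treatments, estimating how much bacterial activity survives octyne in this mud. The fitted uninhibited rates, integrated over time, give the shares.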